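The knees of a mouse can light up on PET days after it receives cells labelled with radioactive zirconium. Much of that signal is metal that escaped from dying cells and was deposited in bone. Read as a cell count, it exaggerates migration to the skeleton.

A root expressing mCherry targeted to the endoplasmic reticulum can show a dim halo around its bright cells. Some of the protein remains free and passes into neighbours, imitating weak gene activity. In each case, a label remains detectable after leaving its source.

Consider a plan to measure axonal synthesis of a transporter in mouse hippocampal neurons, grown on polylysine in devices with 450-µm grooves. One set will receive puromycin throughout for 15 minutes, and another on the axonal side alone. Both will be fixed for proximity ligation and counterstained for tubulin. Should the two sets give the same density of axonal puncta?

They should if signal stays where it is generated, the assumption that fails in both examples. The cell bodies stand for the injected cells or bright root cells, and the axons for the bone or halo. We should therefore suspect a higher density with labelling throughout, and an overestimate of local synthesis. The analogy supplies neither the size of the excess nor its mechanism.

In rat cortical neurons, puromycin applied just to cell bodies can produce axonal puncta beyond even 750-µm grooves in 15 minutes. Use the axon-only set for the measurement, keeping the treated side at lower volume and confirming blank cell bodies. Add a soma-only set to test for crossover here, and an axon-only set pretreated with translation inhibitor for background. Calling these densities A, S and B, the ratio (S − B)/(A − B) roughly shows how much crossover matters. Do not subtract S from A, since cell bodies are unlabelled in A.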